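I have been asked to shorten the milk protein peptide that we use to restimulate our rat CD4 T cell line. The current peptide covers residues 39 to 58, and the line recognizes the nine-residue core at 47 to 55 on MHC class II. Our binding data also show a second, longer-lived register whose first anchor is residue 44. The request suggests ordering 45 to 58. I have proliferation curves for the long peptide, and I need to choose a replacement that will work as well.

The start position is my main decision. With P1 at 47, residue 45 is P-2. Starting there keeps the conserved backbone hydrogen bonds and removes the rival anchor, which sounds ideal. But residues 43 and 44 may also support my own register, and losing them could cost severalfold in potency and lower the plateau. The rival's slow dissociation does not establish that it takes any response away, especially if my register's rate was measured with trimmed flanks.

Here is my plan.

1. I will start at P1 minus four, making 43 to 58 the default, with all four flanking residues native.
2. I will keep residue 44 unless removing it proves helpful, since this assay does not require a single register. Had that anchor been before 43, it would already be gone.
3. I will leave the core alone, because stronger anchors can improve binding while spoiling recognition.
4. I will compare the parent with peptides starting at 43, 44 and 45, all ending at 58 with identical terminal chemistry. Another will start at 43 with glycines at 43 and 44. If it falls short of the native version, the side chains matter, and if it beats the 45 start, length contributes.
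5. I will titrate them together and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), where EC50 is the dose giving half the rise.
6. I will accept a shorter peptide only if both EC50 and maximum match the parent across repeated experiments. If disrupting the rival register improves activity, I will suspect competition.

The evidence for P-4 comes mainly from one epitope on one mouse allele, and it does not separate P-3 from P-4. My rat epitope may tolerate less flank, but until the curves show that, I will use 43 to 58.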